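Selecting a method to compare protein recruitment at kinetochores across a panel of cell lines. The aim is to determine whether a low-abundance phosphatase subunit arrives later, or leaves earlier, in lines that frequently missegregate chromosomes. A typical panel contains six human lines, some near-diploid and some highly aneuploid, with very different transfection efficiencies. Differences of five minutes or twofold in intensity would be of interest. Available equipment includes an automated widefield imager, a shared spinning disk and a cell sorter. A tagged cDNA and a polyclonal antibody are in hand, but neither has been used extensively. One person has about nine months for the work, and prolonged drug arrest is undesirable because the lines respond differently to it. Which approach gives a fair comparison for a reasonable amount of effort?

I'd knock mNeonGreen into the endogenous locus and image unsynchronised cells live. Electroporate Cas9 ribonucleoprotein with a donor, then sort pools to offset unequal delivery and avoid clonal karyotype differences.

Pilot two lines for two months, checking brightness and normal mitosis. If the signal is dim, try tandem mNeonGreen, keeping native expression. On the spinning disk, image every one to two minutes with a red kinetochore marker, timing from nuclear envelope breakdown and anaphase onset. Aim for 30 cells per line across three sessions. Measure the tagged fraction by blot, since untagged alleles distort intensity comparisons.

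Cross-check intensity by automated widefield immunofluorescence, normalised to CENP-C, after confirming that knockdown removes the kinetochore staining. That is also your fallback if tagging fails, though it resolves stages rather than minutes. Use the cDNA only to choose the tag terminus, because its expression will vary between lines. Overexpression and antibody cross-reaction can each make residence look longer, so agreement between those two reagents wouldn't validate either.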